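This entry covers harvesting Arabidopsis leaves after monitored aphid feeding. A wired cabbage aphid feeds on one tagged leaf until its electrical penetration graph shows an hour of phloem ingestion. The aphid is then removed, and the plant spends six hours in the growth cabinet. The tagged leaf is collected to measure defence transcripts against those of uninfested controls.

The usual first choice is direct freezing in liquid nitrogen, and it is correct here.

1. Cut the leaf and immerse it immediately, either way up, because speed limits transcript changes. Pouring on the far face with the aphid hanging below matters when inserted stylets must be preserved, since a direct stream tends to tear them out. This aphid was removed six hours earlier, so there is nothing to shield.
2. Treat controls identically, because handling affects expression.
3. Store the leaves at −80 °C without thawing to protect the RNA.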